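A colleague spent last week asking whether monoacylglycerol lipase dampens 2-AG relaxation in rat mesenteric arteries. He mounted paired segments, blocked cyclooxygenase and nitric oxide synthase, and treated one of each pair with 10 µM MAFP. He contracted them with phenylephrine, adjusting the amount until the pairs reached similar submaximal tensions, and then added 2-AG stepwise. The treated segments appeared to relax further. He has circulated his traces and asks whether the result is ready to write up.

The result cannot yet be attributed to the lipase. MAFP may relax these arteries unaided above about 30 nM, and he used roughly 300 times as much. Some or all of the extra relaxation could be tone lost to the inhibitor. Matching the starting tensions does not exclude this, and if treated segments needed more phenylephrine, that is itself a warning.

He should repeat the work as follows, giving priority to the first two steps.

1. Replace the treatment with 30 nM MAFP, applied 40 minutes before 2-AG. Add a separate group with 300 nM JZL184, because MAFP is unselective and the conclusion needs both. JZL184 may also relax vessels above that level. These low amounts can suffice because covalent inhibition grows throughout the incubation.
2. Before collecting curves, leave contracted segments in inhibitor or vehicle for an equally long recording. Decrease any concentration that erodes tone. The size and threshold of the direct effect are not well established, so he needs this control whenever conditions change.
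3. Build cumulative 2-AG curves over 1 nM to 10 µM, expressing relaxation as 100 × (contracted tension − current tension)/(contracted tension − baseline tension).
4. Analyse areas under the curves unless responses level off, in which case use pEC50. A value around 6.5 is reasonable with MAFP.
5. Confirm that neither inhibitor boosts relaxation to anandamide.
6. Show that the response nearly disappears with 3 µM capsazepine, or after 10 µM capsaicin for 30 minutes and washout. This implicates sensory nerve TRPV1, whereas relaxation to the breakdown product arachidonic acid persists after capsaicin.
7. Should the enhancement vanish, try a longer incubation or assay the enzyme before increasing the dose. Expose arterial homogenate to 1 µM deuterated 2-AG for 20 minutes and measure surviving 2-AG plus 1-AG by mass spectrometry. Uninhibited samples should retain little.

Enhancement by both drugs on steady tone would support his conclusion, though it would not prove complete inhibition.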